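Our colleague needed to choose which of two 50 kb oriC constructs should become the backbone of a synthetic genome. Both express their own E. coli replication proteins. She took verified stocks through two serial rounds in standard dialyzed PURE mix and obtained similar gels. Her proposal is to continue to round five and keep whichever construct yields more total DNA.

That ranking could reward the construct that sheds more small, fast-replicating circles, which two rounds may not reveal. She need not move straight to compartments, because these byproducts probably originate from breakage and religation during incubation, and crowding can suppress them. She should restart both stocks with 8% (w/v) dextran 200,000 inside and outside the membrane throughout, retaining untreated controls for at least three rounds. She should then rank by summed log₂ of full-length supercoiled amplification and sequence the endpoints. Support for this protection is narrow, so each backbone must show steady amplification without accumulating smaller bands.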